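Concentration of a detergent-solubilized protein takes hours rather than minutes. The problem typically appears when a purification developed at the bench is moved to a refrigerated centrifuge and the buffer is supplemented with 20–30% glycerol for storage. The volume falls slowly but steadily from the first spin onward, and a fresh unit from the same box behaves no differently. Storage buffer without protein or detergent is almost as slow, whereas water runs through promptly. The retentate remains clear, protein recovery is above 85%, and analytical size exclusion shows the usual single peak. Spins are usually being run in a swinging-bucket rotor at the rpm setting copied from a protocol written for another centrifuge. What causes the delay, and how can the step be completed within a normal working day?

The delay comes from viscosity: cold 20–30% glycerol is roughly three to five times as viscous as room-temperature water. The copied rpm may also give too little force. The protein itself appears healthy.

1. Set the speed by g-force, using the unit's swinging-bucket limit, often 3,000–4,000 × g. RCF equals 1.118 × 10⁻⁵ × radius in cm × rpm².
2. Concentrate with 0–5% glycerol, then add one volume of 60% glycerol in detergent-containing buffer to two volumes of protein for 20% final. Overconcentrate 1.5-fold to compensate.
3. If the protein needs glycerol throughout, split it between several units or use a larger membrane area. Spinning at 10–15 °C also helps, if stability allows.

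Mix every 10–15 minutes, and time a buffer-only spin to check the new settings first.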